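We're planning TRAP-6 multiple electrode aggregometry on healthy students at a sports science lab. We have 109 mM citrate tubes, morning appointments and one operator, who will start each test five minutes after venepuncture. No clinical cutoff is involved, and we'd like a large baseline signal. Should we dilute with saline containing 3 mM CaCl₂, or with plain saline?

Best answer: You're asking for a ranking of two preparations, and any such ranking belongs to the conditions in which it was made. When each performs best somewhere different, a standard setting flatters one and handicaps the other. Plant breeders meet this with eggplant anthers: some genotypes seem unable to make embryos on the standard medium, yet make them on another.

Your equivalent of the medium is the wait before testing. Calcium's good name comes from blood that has stood for half an hour or more, so it overstates what you can expect on your schedule. You could add it to gain signal and end up with less.

Which way this goes has to be measured, and the mechanism is unestablished. At five minutes, expect the calcium-supplemented TRAP response to fall about 30% short of its rested value. Plain saline has no such lag and appears to come out ahead.

So take 154 mM NaCl, warmed, using 300 µL to 300 µL of blood. Confirm the choice by running both diluents side by side on several students at five and thirty minutes. If your schedule later moves to 30–120 minutes, choose the calcium version.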